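At some sites in mouse stem cell chromosomes, the protein MPP8 accumulates while HUSH, the silencing complex it is used to track, departs. MPP8 can bind without HUSH, so its signal includes more than its reputation suggests. Measuring the defining subunit, TASOR, resolves the ambiguity.

A mouse line used to delete genes in brown fat also reaches beyond its label. It acts in a few cells of the choroid plexus, a small brain structure that routine organ tests skip. Each tool is called exclusive until the search includes something else that it marks, and meanwhile everything marked is attributed to the intended target.

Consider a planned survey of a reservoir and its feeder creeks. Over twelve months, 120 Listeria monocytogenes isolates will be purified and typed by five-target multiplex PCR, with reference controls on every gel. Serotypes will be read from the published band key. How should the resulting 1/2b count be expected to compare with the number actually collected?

The bands, like MPP8, accompany the thing of interest without defining it. The reservoir's clones, like the choroid plexus, may have escaped earlier inspection. Any that share the pattern will push the 1/2b count up and other counts down. No general error rate is available.

Two such groups are known from surface water. Serotype 4b strains of ST782 lack LMOf2365_1900, and certain 1/2a strains have lost lmo0737 while gaining LMOf2365_2059. Both show only prs and LMOf2365_2059, exactly as 1/2b does, however good the controls or numerous the repeats. Hold that profile as provisional, and assign serotypes by core-genome clustering with known references or by full O and H serology. Divide the number reassigned by the number checked to obtain this survey's error rate.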